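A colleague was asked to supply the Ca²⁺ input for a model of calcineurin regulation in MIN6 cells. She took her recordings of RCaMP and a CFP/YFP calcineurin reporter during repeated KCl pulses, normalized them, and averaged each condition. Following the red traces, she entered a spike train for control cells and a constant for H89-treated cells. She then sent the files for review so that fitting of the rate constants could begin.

The constant input is premature. H89 can flatten RCaMP traces while spikes continue, so the fit could misattribute Ca²⁺-driven activity to another mechanism. She should first image RCaMP together with high-affinity YC-Nano50 in parallel cells, omitting the spectrally overlapping calcineurin reporter. She should apply matching pulses with and without continuous H89 and verify that both indicators follow the untreated ones. Reversible, pulse-locked YC-Nano50 rises above buffer-only responses would mean the input must remain pulsatile. Its amplitude should stay uncertain in the model, because this indicator saturates and buffers Ca²⁺.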